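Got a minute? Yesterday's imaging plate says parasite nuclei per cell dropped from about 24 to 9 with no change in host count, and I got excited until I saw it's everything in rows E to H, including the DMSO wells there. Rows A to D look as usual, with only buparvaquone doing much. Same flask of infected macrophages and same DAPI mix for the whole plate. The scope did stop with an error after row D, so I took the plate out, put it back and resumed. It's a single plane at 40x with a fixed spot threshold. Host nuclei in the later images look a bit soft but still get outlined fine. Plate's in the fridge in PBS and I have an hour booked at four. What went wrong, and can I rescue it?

Rows E to H are almost certainly out of focus, and you should be able to rescue them by reimaging. The plate probably sat slightly differently when you put it back, or the restart lost the focus offset. Big host nuclei still segment when blurred, but tiny parasite nuclei merge or fall below a fixed threshold. The drop in the DMSO wells means you can't read this as a drug effect.

Before four, compare raw DMSO images from rows D and E with the spot outlines overlaid. Fuzzy, uncounted parasites would confirm it. Check the metadata for z position, offset, exposure and lamp power too. If the parasites are sharp but dim, the restart more likely changed the illumination settings, so restore those.

Take the plate out 30 to 45 minutes early and let it warm in the dark, since a cold plate fogs and drifts. Check that the wells are still covered with PBS, wipe the bottom and seat it firmly in the holder.

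Spend the first ten minutes on one DMSO well from each half. Take a quick z-stack and set the autofocus offset on the parasite nuclei. If both return to about 24, reimage the whole plate with identical settings and autofocus in every well. If time allows, take about five planes 1 µm apart and count on a maximum projection, which may shift the baseline a little. If time is tight, cut fields per well, or do E to H plus the DMSO and buparvaquone controls from A to D.

Confirm that DMSO counts match across the halves before judging any compounds. Don't lower the threshold on yesterday's soft images or normalise the drop away, because merged spots can't be recovered like that.

If the parasites stay faint at best focus, restain the whole plate with DAPI. If they are sharp and bright but still number about nine by eye, repeat those rows on a new plate.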